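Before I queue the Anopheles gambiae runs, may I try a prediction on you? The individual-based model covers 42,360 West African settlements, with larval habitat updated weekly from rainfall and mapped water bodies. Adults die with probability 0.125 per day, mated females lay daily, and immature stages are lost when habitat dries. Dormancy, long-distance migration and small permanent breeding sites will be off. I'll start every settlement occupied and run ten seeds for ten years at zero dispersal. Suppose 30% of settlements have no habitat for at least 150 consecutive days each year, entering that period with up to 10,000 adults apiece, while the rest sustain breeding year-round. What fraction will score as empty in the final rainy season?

With no dispersal or dormancy, each seasonal settlement can persist only if adults outlive the dry spell, and any extinction is permanent. That points to 30% empty, provided the survival tail really is negligible.

Constant daily mortality comes from describing wild mosquitoes over days to weeks, when most die of external hazards before ageing matters. It quietly relies on the rare, very old individuals having no influence on the result. A dry-season model could violate that, since there is no maximum lifespan and one mated female could refound a population. So I need to check whether these populations are large enough to reach that far into the tail.

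Survival over 150 days is 0.875 to the power of 150, or about 2 in a billion. With 10,000 adults, that gives about 0.00002 survivors per settlement. Across the 12,708 seasonal settlements, I get at most about 0.25 survivors in the first full dry season of a run, and fewer once I count only mated females. An occasional seed might therefore keep one settlement alive for an extra year, but it would have to repeat that escape every year. Even to get 1% of these settlements through a single dry season, I would need roughly 5 million adults in each, or a gap nearer 100 days. Immature stages cannot shorten the gap because they are lost on drying.

I also consider chance extinction in the other settlements, which could never be recolonised. That would matter for tiny populations, but these are stipulated to sustain breeding all year, so I have no reason to add appreciable losses.

I expect 30% to score as empty in the final rainy season, about 12,708 settlements, with 29,652 occupied. The result should be essentially identical across seeds, with nearly all the losses occurring in the first full dry season.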